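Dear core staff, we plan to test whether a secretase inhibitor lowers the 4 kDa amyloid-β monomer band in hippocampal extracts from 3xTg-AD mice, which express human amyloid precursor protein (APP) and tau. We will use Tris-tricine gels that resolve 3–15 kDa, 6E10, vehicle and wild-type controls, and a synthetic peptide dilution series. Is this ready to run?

The usual worry is confusion with the 12 kDa APP fragment C99, but your gels separate it from monomer.

You are identifying a protein by size in a mixture, where anything equally large can be counted with it. Cattle antibody light chains, for instance, can hide within a purified antibody fragment's size-exclusion peak. With 6E10, mice carrying mutant human tau but no human APP can give a band near 55 kDa, possibly by cross-reaction. Anyone claiming a 56 kDa oligomer in your strain would therefore need a tau-only control.

That error requires overlap, however. Your extracts may well give the band, but it would lie far above the one you are measuring. Go ahead with your existing controls. Box the band that aligns with synthetic monomer, stay within the dilution series' linear range, and compare inhibitor with vehicle.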